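An Aspergillus geneticist would assume that taped plates, where wild type fruits happily, test any strain's fertility fairly. Yet I read that hmbB mutants look almost barren there, and make some full-sized fruiting bodies on deep, unsealed agar, probably because they need intermediate aeration.

Likewise, stem-cell-derived lung cells lose identity markers when given the supporting fibroblasts that primary lung cells require, so identical culture understates how alike the two are. In both cases, uniform treatment handicaps whichever candidate it suits less.

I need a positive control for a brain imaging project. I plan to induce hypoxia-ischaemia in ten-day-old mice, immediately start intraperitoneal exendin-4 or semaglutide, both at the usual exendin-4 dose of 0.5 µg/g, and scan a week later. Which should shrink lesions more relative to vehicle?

That dose is my taped plate or fibroblast layer: chosen for one candidate, it may sell the other short. Semaglutide is the misfit, though no analogy could tell me how. At this dose it can make injured pups hypoglycaemic within half an hour and for at least a day, killing some, while exendin-4 doesn't. Low glucose probably masks its protection, so I expect exendin-4 to win, and I could discard a useful control.

Before choosing, I'll measure blood glucose in injured pups before dosing and at 30 minutes, 2 hours and 24 hours. I'll also try a single 0.25 µg/g semaglutide dose with 2 mg/g oral glucose, rechecking that levels stay normal.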